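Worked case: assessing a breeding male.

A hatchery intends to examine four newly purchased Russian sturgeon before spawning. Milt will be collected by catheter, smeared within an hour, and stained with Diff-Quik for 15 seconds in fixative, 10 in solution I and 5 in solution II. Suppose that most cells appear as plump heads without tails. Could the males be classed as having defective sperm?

The features being scored are ones that slide preparation can itself produce. Staining may deform a structure or fail to reveal it, so an abnormal image need not come from an abnormal cell. In this case healthy sperm would give the same picture, and sound breeders could be rejected.

In Russian sturgeon, this schedule swells heads despite fixation and leaves tails unseen. The cause is unknown. No tested timing corrects both faults, and plain eosin also causes swelling.

Judgement should wait for new smears stained with Spermac, which shows heads and tails with dimensions near electron microscopy values. Fix for 5 minutes, dry at 37 °C for 15 minutes, and stain for 1 minute each in A, B and C, washing after each. Assess the males from those slides.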